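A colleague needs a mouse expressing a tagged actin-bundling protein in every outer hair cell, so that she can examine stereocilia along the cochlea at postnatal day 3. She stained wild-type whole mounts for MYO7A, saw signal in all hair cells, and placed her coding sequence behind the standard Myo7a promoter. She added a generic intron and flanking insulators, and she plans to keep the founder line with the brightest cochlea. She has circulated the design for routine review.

The promoter should be replaced. It comes from around the first exon and reproduces only the canonical isoform's pattern. Expect strong expression in inner hair cells, but outer hair cell expression that is weak at the apex, occasional in the middle and essentially absent at the base. Her staining looks universal because the antibody detects several isoforms together. The gradient belongs to the endogenous isoform and persists as the cochlea matures, so introns, insulators, more founders or waiting are unlikely to remove it.

She should revise the design as follows.

1. Write down the target as outer hair cells, in all three turns, at day 3.
2. Check each candidate gene for alternative transcription starts, establish which transcript the promoter fragment belongs to, and consult reporter data for that fragment. The remaining MYO7A probably starts about 10 kb downstream, but that is an inference, and the region is not a validated promoter for her cells.
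3. Rebuild with CAG, a loxP-flanked stop cassette, the tagged coding sequence and polyA, in that order, and cross to Atoh1-Cre or Gfi1-Cre. If she needs direct expression, Pou4f3 or Myo15 regulatory elements are candidates. These choices rest on general practice, so she must test whichever she uses.
4. Match onset to the experiment. Myo15-Cre begins around day 4, which is too late for her, and prestin drivers also start postnatally and may miss her window.
5. Validate at day 3 by staining for the tag and MYO6. Image apical, middle and basal turns with identical settings, scoring inner and outer hair cells separately. Record the fraction positive, and divide tag intensity by MYO6 intensity, since MYO6 is stable along the cochlea.

She should choose her line from those outer hair cell scores, because a cochlea can look bright from its inner hair cells alone.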